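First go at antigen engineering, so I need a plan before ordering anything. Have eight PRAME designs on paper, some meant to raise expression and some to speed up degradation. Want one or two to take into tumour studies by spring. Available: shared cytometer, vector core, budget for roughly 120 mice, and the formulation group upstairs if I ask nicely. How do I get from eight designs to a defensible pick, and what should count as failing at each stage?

I'd cut eight designs to four in cells, rank those in mice, and confirm the best two independently. Talk to the formulation group first, because your ranking should include the delivery system you intend to use. If that's undecided, I'd choose mRNA-LNP, since strong, sustained adenoviral expression can hide design differences. Lowering the adenoviral dose may not help, possibly because each transduced cell still makes ample antigen. If you do use adenovirus, reserve mice to retest tied designs as low-dose mRNA before failing them. Order unmodified PRAME too, keeping untranslated regions and any tag identical.

Spend the first month on three independent transfections, measuring protein by intracellular flow and half-life by cycloheximide chase. Fail expression designs that gain less than about twofold, and degradation designs that don't turn over faster. A faint signal could mean rapid degradation or poor synthesis, so check for rescue with a proteasome inhibitor. Advance the best two of each class, since abundance alone doesn't predict presentation.

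Use about 15 mice to pilot the parent mRNA at 0.1, 1 and 5 micrograms intramuscularly, with controls, and choose a dose giving a clear but submaximal response. If nothing responds, fix the delivery or assay before continuing. Match the strain to your eventual tumour model, and start making a PRAME-expressing line now, as that can hold up spring studies.

Next, use about 45 mice for four designs and the parent, eight each, plus irrelevant RNA controls. Dose on days 0 and 21, bleed after the prime, and measure splenic CD8 responses on day 28 by intracellular cytokine staining with overlapping wild-type peptides. Randomise across cages and analyse blind. Advance designs that reach roughly twice the parent's response, since groups this size won't reliably resolve much less.

Confirm the top two against the parent with fresh batches in about 40 mice, leaving 20 spare. Fail anything whose confidence interval includes no improvement, or whose T cells don't recognise PRAME-expressing tumour cells. If everything ties at a submaximal mRNA dose, the parent is a defensible pick.

Human PRAME is foreign to mice, so this ranking won't establish human presentation or the ability to overcome tolerance. Check finalists with HLA-A2-positive dendritic cells and PRAME-specific T cells if you can.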